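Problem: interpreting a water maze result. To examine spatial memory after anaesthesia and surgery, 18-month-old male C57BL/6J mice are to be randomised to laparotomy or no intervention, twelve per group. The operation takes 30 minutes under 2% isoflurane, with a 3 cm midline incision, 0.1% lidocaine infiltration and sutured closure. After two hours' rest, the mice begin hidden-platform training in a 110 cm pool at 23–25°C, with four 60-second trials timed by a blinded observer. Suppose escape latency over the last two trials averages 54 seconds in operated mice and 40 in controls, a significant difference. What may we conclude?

Escape latency depends both on how direct a route the mouse takes and on how fast it travels. It indicates spatial memory only if the groups are similarly able and willing to swim. Here, aged mice enter the water two hours after a 3 cm abdominal incision, when the dilute lidocaine will largely have worn off. Swimming uses the trunk and hindlimbs and pulls on the wound, so slower strokes and more floating are likely.

The slowing required is modest. Over an identical route, 54 seconds against 40 corresponds to swimming about 26% more slowly, for example 15 rather than 20 cm per second. This is a rough comparison, since the 60-second cutoff compresses the difference and many operated mice probably time out. Even so, slowing of that order is entirely plausible so soon after laparotomy and could account for the whole gap. Blinded timing cannot distinguish it from poor navigation.

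Incomplete recovery is a second concern. Most isoflurane will have been exhaled by two hours, so residual sedation is probably a minor contributor. Cooling may matter more, because old, recently anaesthetised mice regulate temperature poorly, and repeated swims at 23–25°C could slow them further. Moreover, four trials in a first session measure early acquisition, including learning that a platform exists, and offer little evidence about retention of its location.

The supportable conclusion is that anaesthesia plus laparotomy worsens escape performance two hours later. A spatial memory deficit has not been shown, and physical impairment probably contributes substantially. Testing memory would require adequate analgesia and time for wound healing, followed by video tracking of speed and path length, visible-platform trials, and a probe trial measuring preference for the target location.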